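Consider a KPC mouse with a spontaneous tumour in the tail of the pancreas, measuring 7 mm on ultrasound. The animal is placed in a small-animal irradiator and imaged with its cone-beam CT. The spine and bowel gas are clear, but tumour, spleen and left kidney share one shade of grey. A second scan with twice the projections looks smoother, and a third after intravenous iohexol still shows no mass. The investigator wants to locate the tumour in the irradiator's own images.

The telling detail is that iohexol clears within minutes, so its failure says nothing about slow accumulation. Despite dense stroma and poor perfusion, spontaneous KPC tumours gradually take up Fenestra LC, an iodinated lipid sold for liver imaging. At one hour this agent mainly shows vessels. At 24 hours the tumour is patchily bright, in places matching liver.

Inject the supplier's dose intravenously and scan a day later, for example at 60 kV and 0.8 mA with 1440 projections, which delivers roughly 6 cGy. Take liver and spleen as bright references and kidney as the dim one. Identify the mottled mass by shape and position, and contour all of it, because a threshold could discard tumour that is only as bright as kidney. Enhancement can persist for at least six days, by then chiefly at the border, so look before reinjecting.

The evidence is sparse and qualitative, and the retention mechanism is unknown. Confirm enhancement in a few known tumours against ultrasound or dissection, remembering that it may not separate cancer from adjacent diseased pancreas.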